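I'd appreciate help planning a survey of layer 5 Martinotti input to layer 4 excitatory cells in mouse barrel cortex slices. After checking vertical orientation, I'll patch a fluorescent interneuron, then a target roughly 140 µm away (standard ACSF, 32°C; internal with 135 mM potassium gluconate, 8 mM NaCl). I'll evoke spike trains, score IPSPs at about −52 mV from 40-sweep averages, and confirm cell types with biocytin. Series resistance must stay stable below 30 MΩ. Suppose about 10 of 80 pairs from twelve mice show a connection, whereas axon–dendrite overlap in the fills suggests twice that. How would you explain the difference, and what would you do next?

Your recordings would have to miss half of all connections to explain that gap, so consider sensitivity first. With 8 mM internal chloride, reversal is roughly −73 mV, giving about 20 mV of driving force. Forty sweeps cut noise about sixfold, so IPSPs of roughly 0.1 mV should be visible in these compact cells. You may lose a few weak inputs, but half is unlikely. Do check that −52 mV allows for the junction potential, which would otherwise take roughly 14 mV off that margin.

Slicing also removes connections, but your cells are close and vertically aligned. Overlap measured in the same fills already excludes most lost axon, so truncation explains little of this difference.

The weaker assumption is that overlap predicts synapses. It measures opportunity, and converting it to connectivity assumes that boutons contact nearby dendrites indiscriminately. Martinotti axons cross layer 4 on their way to upper layers and can contact passing pyramidal apical dendrites instead of resident cells. A twofold overestimate is unsurprising.

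I would take your 12.5% (95% interval roughly 6–22%) as real, sparse connectivity in the slice, most likely reflecting target preference. Next, test the same Martinotti cells against layer 2/3 or layer 5 pyramids under identical conditions, where I expect more connections. Use your fills to separate out non-Martinotti cells that arborise in layer 4, which should connect there much more often. A subset with greater chloride driving force is worthwhile only if your detected IPSPs crowd the noise floor.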